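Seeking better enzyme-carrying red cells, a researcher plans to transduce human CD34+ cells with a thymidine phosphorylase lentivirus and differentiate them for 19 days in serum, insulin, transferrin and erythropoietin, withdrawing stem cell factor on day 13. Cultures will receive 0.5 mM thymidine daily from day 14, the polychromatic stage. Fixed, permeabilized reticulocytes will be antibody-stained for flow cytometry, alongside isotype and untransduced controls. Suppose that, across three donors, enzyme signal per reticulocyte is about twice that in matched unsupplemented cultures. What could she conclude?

The comparison shares donor, vector and staining, so the question is what else thymidine changes. At 0.5 mM it can inhibit DNA synthesis, which might reduce yield or produce larger reticulocytes containing more of every protein. Explaining a doubling this way would require roughly one whole division to be skipped across the population. By day 14, however, stem cell factor is gone and the cells are approaching cell cycle exit. The transduced cells also break down thymidine, reducing their exposure between doses. A modest growth effect is therefore more plausible than one explaining the entire gain, and cell counts and forward scatter would reveal a large one.

Background fluorescence does not cancel in a ratio, but a shared background shrinks the apparent increase. The isotype and untransduced controls allow it to be subtracted. Thymidine is also unlikely to double antibody binding in fixed, permeabilized, washed cells.

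She could conclude that late thymidine supplementation roughly doubles the immunoreactive enzyme carried per reticulocyte in these donors. This fits substrate protecting the enzyme from degradation during maturation, although staining alone does not establish that mechanism. An activity assay on washed, counted cells would show whether the extra protein is functional.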